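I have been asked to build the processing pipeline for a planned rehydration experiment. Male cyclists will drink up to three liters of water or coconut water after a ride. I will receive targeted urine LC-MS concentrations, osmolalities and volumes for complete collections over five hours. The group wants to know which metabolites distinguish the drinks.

These numbers will come from kidneys clearing a large fluid load, so osmolality can plunge between collections. Readings that fall along with it can fairly be divided by it. Any that stay level will turn into a mirror image of osmolality, and I would be calling a dilution difference a drink effect.

So my pipeline must look before it divides. I'll check peak quality in the wateriest samples, prepared to lose something like a third of the targets. Then I'll plot log concentration against log osmolality, overall and per drink and collection, hoping for slopes near one. I'll also request blanks and a diluted pool, whose normalized values ought to stay constant.

Dropping targets that are largely unreliable, or nearly constant regardless of osmolality, seems the best opening move. But a true rise could look constant too, so anything that dilutes correctly gets its raw values and excretion reviewed first.

I have volumes, so I'll also compare concentration times volume over matching intervals. That will yield fewer significant differences without disproving the others. Division goes last, for screened targets only.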